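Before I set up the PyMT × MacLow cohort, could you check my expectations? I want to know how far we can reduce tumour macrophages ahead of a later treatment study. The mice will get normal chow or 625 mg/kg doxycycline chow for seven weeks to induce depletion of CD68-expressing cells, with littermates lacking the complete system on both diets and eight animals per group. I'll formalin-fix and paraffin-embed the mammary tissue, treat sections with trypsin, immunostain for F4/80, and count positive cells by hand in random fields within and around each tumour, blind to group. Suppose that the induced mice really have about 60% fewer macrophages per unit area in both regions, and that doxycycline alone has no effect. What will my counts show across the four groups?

MacLow depletion needs both the complete transgenic system and doxycycline, so only one of your four groups should lose macrophages. Trypsin exposes F4/80 in the fixed sections, and counting stained cells over a set area then gives you their density.

I do wonder about depleting through CD68 while counting through F4/80. To mislead you, the two would have to mark substantially different populations, but in mouse mammary tumours most macrophages express both. Some F4/80-low monocytes will be missed and the odd eosinophil counted, but those should be minor against the abundant macrophages in PyMT tumours. A real 60% loss should come through clearly.

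So I'd expect similar counts in the complete-system mice on normal chow and in the control littermates on either diet. The complete-system mice on doxycycline should have about 40% of that level, both within and around tumours. If controls averaged 50 cells per field in a region, induced mice would average about 20, a gap that eight animals per group should readily resolve.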